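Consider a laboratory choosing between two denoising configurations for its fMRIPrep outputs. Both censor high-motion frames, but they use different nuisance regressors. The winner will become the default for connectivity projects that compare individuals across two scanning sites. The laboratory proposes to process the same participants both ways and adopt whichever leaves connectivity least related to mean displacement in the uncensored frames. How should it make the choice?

That ranking overlooks frame loss. With CONN, connectivity can pass on mean displacement yet vary with frames lost, in my view because heavily censored scans give noisier or biased estimates. The same might hold after fMRIPrep.

For each configuration, correlate denoised connections with mean displacement, censored count and proportion retained, comparing against permuted participants within sites and pooled. Exclude corrupted images, failed normalisations and retention more than three interquartile ranges below the overall first quartile, then recompute. Prefer the configuration that stays close to the null on all three measures.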